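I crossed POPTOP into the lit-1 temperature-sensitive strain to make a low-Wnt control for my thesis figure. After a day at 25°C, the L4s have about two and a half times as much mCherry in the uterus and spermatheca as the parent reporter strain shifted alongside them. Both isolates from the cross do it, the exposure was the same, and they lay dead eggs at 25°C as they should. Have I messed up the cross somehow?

Your cross is probably fine. Two isolates agree and both show the expected lethality. Losing lit-1 can brighten POPTOP in the L4 uterus and spermatheca, so it isn't a simple low-Wnt control.

LIT-1 works with WRM-1 to drive nuclear export of POP-1, so losing it raises nuclear POP-1. That usually represses targets when SYS-1 is limiting, but here POPTOP can rise with POP-1, perhaps because the array has so many binding sites to fill. Brighter therefore needn't mean more signaling. This doesn't hold everywhere (in embryos, losing lit-1 can dim POPTOP), so confirm it under your conditions.

I'd check these in order:

1. Look at your existing images for more positive cells versus brighter individual cells. Loss of lit-1 also changes gonadal cell fates, which could give extra positive cells or altered anatomy. Match animals by vulval morphology too, since equal time at 25°C may not give equal stages.
2. Compare both strains raised at 15°C. If the difference shrinks or disappears, it tracks with loss of LIT-1 activity. If it persists, consider partial loss of function at 15°C, or a background or transgene difference.
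3. If it persists, backcross and compare mutant and wild-type siblings, all homozygous for the reporter. Outcrossing can change silencing of a repetitive transgene, so siblings are a fairer control than the parent strain.
4. To test whether the increase depends on POP-1 binding, cross in POPFOP, which has mutated TCF sites. A similar rise there would point to a nonspecific effect.

For the thesis figure, I'd use sys-1 or pop-1 RNAi against empty vector, with POPFOP showing background. Start feeding after the early gonadal divisions, around L2, and check that the tissues still form. Because mCherry is stable, allow at least a day for the signal to fall. Keep the lit-1 result as a separate observation, and check nuclear GFP::POP-1 and a cell fate readout before inferring anything about signaling from it.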